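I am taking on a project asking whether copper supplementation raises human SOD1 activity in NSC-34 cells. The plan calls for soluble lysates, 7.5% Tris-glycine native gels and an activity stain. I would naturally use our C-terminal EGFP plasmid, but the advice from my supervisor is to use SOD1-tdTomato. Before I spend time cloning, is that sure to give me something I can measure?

With EGFP, my fusion would run too close to mouse SOD1 for reliable band measurements. I could mistake a copper response in the host enzyme for one in the human enzyme, and the green scan would look perfectly clean.

So yes, tdTomato does what I need: in these lysates, on this gel, its activity bands can be distinguished from the mouse band and quantified. That much comes from actual use. It doesn't amount to a head-to-head accuracy test, or show that the tag leaves activity and dimerization untouched. I'll therefore compare the same fusion with and without copper.

I need a 4.5% stack and a 7.5% resolving gel, each at pH 8.8, with untransfected controls for both treatments. The run is 60 V for half an hour, then 125 V for two and a half hours, at 4°C. I'll scan the red signal, stain that gel, and divide fusion clearing by its own fluorescence, leaving the mouse band out. I'll start the tdTomato cloning now.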